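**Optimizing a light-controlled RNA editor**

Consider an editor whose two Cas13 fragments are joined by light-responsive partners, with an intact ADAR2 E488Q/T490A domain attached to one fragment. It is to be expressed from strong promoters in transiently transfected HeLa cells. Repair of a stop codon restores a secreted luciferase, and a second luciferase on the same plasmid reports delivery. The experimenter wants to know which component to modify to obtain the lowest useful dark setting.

Begin by leaving components out. Under transient overexpression, this deaminase restores some reporter signal without a guide or Cas13, so changing guides or tightening the switch leaves one source of background untouched. The targeting guide and split site also affect background, and their relative importance must be measured.

Compare the reporter alone, the deaminase-bearing half without a guide, and the complete editor in darkness and light. Test both half and complete editor with targeting and non-targeting guides. Keep deaminase expression comparable, normalize to the second luciferase, and confirm editing by sequencing RT-PCR products. Express induction relative to the complete editor in darkness.

When leak requires the targeting guide, persistence with the lone half points to the guide. Loss points to reassembly and calls for comparing split sites.

When the guide-free half reproduces most of the leak, start with the deaminase. Compare variants in light and darkness, because quieter enzymes also give less induced signal and may not improve the ratio. Retain a replacement only if its induced editing is sufficient for the application.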